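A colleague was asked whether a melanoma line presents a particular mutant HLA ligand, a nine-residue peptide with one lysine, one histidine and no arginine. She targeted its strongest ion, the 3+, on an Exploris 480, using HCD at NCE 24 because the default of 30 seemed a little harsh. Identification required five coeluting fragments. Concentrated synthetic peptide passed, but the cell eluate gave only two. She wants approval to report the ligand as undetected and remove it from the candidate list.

The ligand should stay on the list for now. Its three charges exceed its two basic residues, counting Arg, Lys and His but not the N-terminal amine. The spare proton probably makes the backbone cleave easily, so the best NCE may be in the mid-teens, about half the default. Even 24 could suit the 2+ ion while destroying the long fragments of the 3+. Her five-fragment requirement does not justify it, since several specific fragments can already be abundant at the lower energy.

She should infuse the standard and sweep NCE from 4 to 42 in steps of 2, taking five scans per setting in random order. After excluding precursor-derived ions and fragments shorter than three residues, she should average the scans and choose the energy where the fifth strongest fragment has the highest absolute intensity. That signal should fall on both sides, and leftover precursor is acceptable.

She can then record a new reference spectrum and rerun the eluate with a trace of heavy standard. A negative result would then carry much more weight.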